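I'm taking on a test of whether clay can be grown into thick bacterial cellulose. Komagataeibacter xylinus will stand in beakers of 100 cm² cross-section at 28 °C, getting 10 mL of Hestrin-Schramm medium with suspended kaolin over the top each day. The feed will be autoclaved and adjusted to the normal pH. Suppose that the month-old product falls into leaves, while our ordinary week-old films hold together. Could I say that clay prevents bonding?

Most people would ask whether the clay shifts the feed's pH, but we're adjusting that.

What catches my attention is the delivery. The additive arrives in liquid, poured onto a raft that nothing holds up. Once a growing raft is heavy enough to be swamped, the cells make another where the air now is, with no connection to the last. That happens whatever the liquid carries.

Ten millilitres in these beakers is 1 mm a day, and even clay-free medium at that rate gives a stack of unbonded sheets. Our week-old films are never fed, so they don't control for it. I'd be blaming kaolin for something the feeding does unaided, and perhaps abandoning a workable composite.

I need fed cultures with and without clay, both anchored from the start. I'll clamp woven stainless mesh level in each beaker and add inoculated medium up to it, so that the first pellicle grows into the openings. I'll order the 1 mm aperture. The 0.2 mm grade looks easier to peel but gives no attachment, and 2 mm embeds so firmly that I'd lose more product. Feeds will begin only once that pellicle is established. If liquid gaps appear, I'll check attachment first, then cut the feed in both groups if medium keeps pooling. I'll suspect the clay only if its cultures separate while still attached and the clay-free ones stay whole.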